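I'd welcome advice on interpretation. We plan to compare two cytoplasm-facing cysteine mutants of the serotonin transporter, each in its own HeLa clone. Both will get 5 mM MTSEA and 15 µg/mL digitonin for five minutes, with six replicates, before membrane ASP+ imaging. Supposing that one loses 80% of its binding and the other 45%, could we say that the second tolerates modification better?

You would be comparing responses behind two barriers that need not be equally leaky. The less accessible target tends to look less sensitive. In living kidneys, calcium dye placed under the capsule labels some tubules but hardly enters collecting duct cells, which then seem unresponsive, probably for want of access.

Your two clones' membranes could likewise admit different amounts of MTSEA. Both effects may be understated, and the apparent tolerance could belong to the cells.

So you couldn't say that yet. Partial inhibition can come from too little permeabilisation, even with this nominally permeant reagent at millimolar strength, and replicates won't expose it. In each clone, run 1 µM to 5 mM MTSEA at digitonin doses from zero to above 25 µg/mL. Normalise to matching detergent-only wells, checking that they retain membrane binding. Compare the mutants once neither more detergent nor more reagent increases inhibition.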